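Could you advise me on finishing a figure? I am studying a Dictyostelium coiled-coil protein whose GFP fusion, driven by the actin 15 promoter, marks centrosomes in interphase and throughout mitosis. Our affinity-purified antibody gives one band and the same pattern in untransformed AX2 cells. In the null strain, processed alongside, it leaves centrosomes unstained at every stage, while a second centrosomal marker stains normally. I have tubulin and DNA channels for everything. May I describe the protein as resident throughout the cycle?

Yes, you may. Agreement between a fusion and an antibody is misleading when overexpression prolongs the fusion's stay while the antibody recognizes some other, permanent centrosomal protein. A single band cannot exclude that possibility, but your null strain does. Its centrosomes are present and stainable, yet your antibody does not label them at any stage. The signal in untransformed cells therefore reports your protein at its native level.

Finish the figure with the images you have:

1. Use tubulin and DNA to sort the AX2 cells into interphase and the successive mitotic stages.
2. Locate each centrosome independently of your antibody, measure its signal and subtract nearby cytoplasmic background.
3. Report the positive fraction, mean intensity, standard deviation and cell number for each stage.
4. Show parental and null cells with identical display settings.

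Write that the protein is detected at centrosomes in interphase and throughout mitosis. Rest that statement on the genetically validated staining, with the GFP images as support. You do not need another strain for this claim.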